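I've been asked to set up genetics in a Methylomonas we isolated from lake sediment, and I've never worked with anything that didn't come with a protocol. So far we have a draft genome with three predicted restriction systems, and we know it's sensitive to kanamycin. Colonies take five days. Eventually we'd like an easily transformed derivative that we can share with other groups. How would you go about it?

I'd start with conjugation from E. coli, then use it to delete the restriction nucleases. Mating is the most dependable route into methanotrophs and often gets past restriction well enough to begin. Allow six months or more.

1. Check purity and freeze stocks, trying 5 to 10% DMSO and confirming recovery. Find the lowest kanamycin concentration that suppresses a dense inoculum, testing 10 to 50 µg/ml.
2. Close the genome with PacBio or Nanopore and call methylation. The modified motifs suggest which systems matter and which sites to avoid in constructs.
3. Try mobilizable IncP and pBBR1 vectors in parallel, using a DAP-auxotrophic donor such as WM3064. Mate at 1:1 and 1:5 donor to recipient for two days under methane, on nitrate mineral salts agar with DAP and about 10% nutrient broth.
4. Select on mineral agar with kanamycin and no DAP, alongside a recipient-only control. Restreak, confirm by PCR, and check on rich agar for contaminating heterotrophs. Record transconjugants per recipient as your baseline.
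5. Make unmarked deletions using a suicide vector such as pK18mobsacB with 1 kb arms. Start with the system that has the most sites in your vector. Keep the methylases where they are separate genes, so DNA from the derivative stays compatible with the parent. Losing one might also switch on a silenced nuclease that attacks methylated incoming DNA. Test sucrose counterselection early, with mutant pheS as the fallback.
6. Measure transfer after each deletion, and try electroporation too. If that becomes efficient, linear PCR products may allow quick marked knockouts.

If the first matings yield nothing, try an integrating construct, since the replicons may be at fault. Next, remove the recognition sites or express your isolate's methylases in the donor. With five-day colonies, run conditions in parallel and keep plates for three weeks, replenishing the methane.

Before sharing, resequence the derivative and compare its growth on methane with the parent's. Deposit both in a culture collection, and send the protocol out with a control plasmid.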